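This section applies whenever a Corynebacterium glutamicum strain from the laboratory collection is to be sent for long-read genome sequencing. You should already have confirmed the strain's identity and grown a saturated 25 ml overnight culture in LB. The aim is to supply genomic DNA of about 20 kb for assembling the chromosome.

1. Pellet the cells, but avoid beads, which leave 2–8 kb fragments.
2. Resuspend in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 2% each SDS, Triton X-100 and Tween-80.
3. Add 30 units of Zymolyase 100T, because detergents alone can fail. Its glucan target is absent, but its accompanying protease may assist lysis.
4. Hold at 50°C for 30 minutes to favour proteolysis, then at 37°C for 3 hours.
5. Purify gently and confirm size by gel, since validation is limited.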